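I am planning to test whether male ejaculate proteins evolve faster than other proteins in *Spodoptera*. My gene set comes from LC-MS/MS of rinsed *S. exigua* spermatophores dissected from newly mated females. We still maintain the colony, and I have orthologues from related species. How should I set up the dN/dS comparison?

Secure the gene set first. Your samples formed inside females, so some identifications may be hers despite rinsing, and their rates would be counted as male. Filtering out everything present in virgin females would sacrifice shared proteins.

Make a fresh collection, using the fact that an *S. exigua* male carries on building his spermatophore after his partner is taken away. Pair virgins after lights-off and gently uncouple them at five minutes. Hold each male in a clean vial until he finishes, learning the timing from a few trial pairs. Keep only complete specimens, snap-freeze them promptly, and extract with protease inhibitors. Include semi-tryptic peptides in the search, since male enzymes appear to cleave protein even here.

Whether these match natural spermatophores across the proteome is untested. Compare the new list with your current one and with virgin tracts of both sexes, flagging doubtful assignments.

Then build codon alignments, estimate dN/dS per gene, and compare the supported male set with background genes matched for expression and length. Run the analysis with and without the flagged genes.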